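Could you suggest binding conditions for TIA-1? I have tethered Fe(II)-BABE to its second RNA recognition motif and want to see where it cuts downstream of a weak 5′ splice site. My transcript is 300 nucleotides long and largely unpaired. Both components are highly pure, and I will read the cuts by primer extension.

Cleavage reports every place a conjugate settles, and bare pre-mRNA offers TIA-1 many weak sites. Try adding 9% splicing-competent nuclear extract, 1 mM ATP and 20 mM creatine phosphate. Extract proteins probably block those sites, so contrast can improve despite radical scavenging. Use roughly tenfold excess conjugate, 0.9 and 1.2 µM over 0.1 µM RNA. Divide normalized band intensities by those from mock-conjugated cysteine-free protein in matching extract. Because the evidence is limited, run buffer-only reactions too, and choose the condition whose ratios are consistently highest.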